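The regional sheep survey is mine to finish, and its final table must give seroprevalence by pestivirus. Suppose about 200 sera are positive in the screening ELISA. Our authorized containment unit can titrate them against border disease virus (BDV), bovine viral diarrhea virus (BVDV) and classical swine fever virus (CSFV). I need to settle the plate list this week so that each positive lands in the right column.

Genotype 2 CSFV must go on the initial list. Experimentally, ewes infected six weeks earlier with the Italian ovine pestivirus typically neutralize it in the thousands, but genotype 1 in the tens, generally below BDV. Using only genotype 1 could inflate my BDV column.

I'll take all positives to endpoint against Catalonia01 (genotype 2), genotype 1, BDV, BVDV and, if available, the ovine virus. These titers can't reliably separate that virus from CSFV. Sera favoring it or Catalonia01 well over BDV and BVDV therefore get a "suspected CSFV-related" column and a referral to the veterinary authority.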